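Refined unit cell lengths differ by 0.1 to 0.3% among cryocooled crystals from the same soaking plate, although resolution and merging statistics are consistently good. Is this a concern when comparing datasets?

No, differences of 0.1 to 0.3% are normal for cryocooled crystals, even from a single drop. On a 100 Å axis that is only 0.1 to 0.3 Å, readily explained by small differences in cooling rate, solvent concentration and time spent in air during harvesting. Errors in refined detector distance can contribute too.

Go ahead with the comparison. Process everything in the same space group and setting, using a reference dataset to keep the indexing consistent if your lattice allows alternatives. Carry over one set of free reflections, and start each refinement from the same model with a rigid body step. Dimple handles most of this. Keep each dataset's own cell.

PanDDA aligns maps in real space and copes well with this much variation. Direct Fo minus Fo maps and merging across crystals are more sensitive, particularly with long axes at high resolution, so pair the closest cells for those and check that the intensities agree.

It is worth plotting the cell lengths once, in harvesting order. A steady shrinkage suggests that drops are drying while the plate is open, which you can limit by uncovering fewer wells at a time. If you see distinct clusters, along with difference density that follows the cluster regardless of compound, analyse those groups separately. Otherwise, treat them as one set.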